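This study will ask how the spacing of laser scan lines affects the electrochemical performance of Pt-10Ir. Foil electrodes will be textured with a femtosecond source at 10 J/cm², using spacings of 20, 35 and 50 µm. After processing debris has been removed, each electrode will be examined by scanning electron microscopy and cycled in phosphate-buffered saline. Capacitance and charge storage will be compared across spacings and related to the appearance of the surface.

Clean every textured electrode with a CO₂-snow jet, and keep all of them out of the ultrasonic bath. Pattern the foil one segment at a time, and spray each segment after its lasing ends, holding the nozzle at about 30° to the stage. Use that timing throughout, since spraying during lasing reduces the delivered energy by about a sixth and changes the texture.

The reason is that cleaning helps determine the surface being compared. At this fluence, ethanol sonication for only a minute detaches pieces of texture up to about 10 µm in length. The remainder still appears well formed, so effects of washing could be reported as effects of the laser pattern. Snow preserves more capacitance and generally more charge storage, with about equal stability of shape during short-term cycling.

Snow itself detaches pieces up to about 4 µm. To document this, image fixed sites on a companion sample for each spacing before and after spraying. Report all values as those of snow-cleaned surfaces, and rank the spacings using only electrodes cleaned in this way.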